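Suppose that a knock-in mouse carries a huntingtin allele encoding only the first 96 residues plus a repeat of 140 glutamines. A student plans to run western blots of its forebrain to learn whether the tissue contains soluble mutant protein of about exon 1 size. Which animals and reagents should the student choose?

Choose mice aged two to four months, before aggregation depletes the soluble protein, and probe with mEM48. This antibody detects both the soluble fragment and aggregates in truncated 140Q knock-in brain, whereas the anti-polyglutamine antibody 1C2 misses the fragment despite its long repeat. Transfer the whole gel, stacking region included, to nitrocellulose, since PVDF can lose the fragment. Results differ between laboratories and apparent size depends on the gel, so include wild-type lysate and a repeat-matched exon 1 control. Accept the band that aligns with the control and is missing from wild type.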